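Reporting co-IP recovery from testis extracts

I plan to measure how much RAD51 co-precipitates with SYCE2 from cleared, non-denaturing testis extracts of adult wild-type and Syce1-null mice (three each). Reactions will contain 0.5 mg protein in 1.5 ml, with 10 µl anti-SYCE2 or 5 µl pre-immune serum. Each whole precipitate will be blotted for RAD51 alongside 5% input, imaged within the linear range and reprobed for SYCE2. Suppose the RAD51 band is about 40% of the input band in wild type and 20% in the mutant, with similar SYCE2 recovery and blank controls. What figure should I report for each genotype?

I need to convert each band ratio into a fraction of the starting material. The input lane represents 5% of 0.5 mg, or 25 µg of extract, while the precipitate lane contains everything recovered from the full reaction. A band at 40% of input therefore represents 0.40 × 5%, or 2%, and a band at 20% represents 1%.

Could RAD51 be coming down as a passenger on larger pieces of synaptonemal complex? Clearing a non-denaturing extract should remove most intact complexes and bulk chromatin, although smaller assemblies could remain. That matters for a claim of direct binding, but RAD51 recovered through a bridging partner has still co-precipitated, so the figures do not change.

I also notice that the control uses half the volume of the specific antibody. For that to matter, nonspecific binding would have to rise from undetectable to a substantial share of the signal. With blank controls, and serum already rich in IgG, that seems unlikely.

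Finally, Syce1-null testes arrest in meiosis and lack the later germ cells, so equal protein does not mean equal cell composition or equal RAD51. Using each animal's own input gives a valid recovered fraction regardless, and similar SYCE2 recovery argues against a simply poorer pull-down. I would just avoid interpreting the difference as a change in binding affinity.

I would report that about 2% of input RAD51 co-precipitates with SYCE2 in wild type and about 1% in Syce1-null extracts, giving the mean and spread for the three mice in each group. That is roughly a twofold reduction in fractional recovery, with comparable SYCE2 precipitation.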